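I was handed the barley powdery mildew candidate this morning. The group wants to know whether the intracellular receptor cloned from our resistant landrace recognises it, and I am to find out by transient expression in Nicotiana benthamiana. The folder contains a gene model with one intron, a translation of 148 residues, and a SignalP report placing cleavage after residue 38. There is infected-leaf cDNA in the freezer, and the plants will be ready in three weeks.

My first thought was to amplify from residue 39 onward. But 38 residues is long for a signal peptide, and anything over about 30 deserves suspicion. If the software has overshot, I would remove part of the protein needed for stability or recognition. A handful of residues could separate strong necrosis from a healthy leaf. I cannot simply rely on the uncut protein either, as some effectors only register once the signal peptide is gone. I need a panel from the start.

First I will amplify the whole spliced coding sequence from cDNA, start codon through stop, and sequence it. That gives me the template for everything else.

Next I will run PrediSi as a second opinion. Any different site gets its own construct, although agreement would not remove my concern about the length.

I will make the full-length version and deletions of 20, 26, 32 and 38 residues. Removing k residues means adding a start codon before nucleotide 3k + 1, so my deletion primers begin at nucleotides 61, 79, 97 and 115. All versions keep the native stop. If time runs short, full length and the 20-residue deletion come first.

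Everything goes into the same vector. I will infiltrate each version with and without the receptor, put a known recognised pair alongside, and repeat on fresh plants.

If any version reproducibly causes necrosis only with the receptor, I have evidence of recognition. If full length beats the 38-residue deletion, I will suspect that I cut too deep. If all are negative, I will try to retest in resistant and susceptible barley, where a weak response might show.

I should remember that this approach rests on very few effectors, so I do not know how often either failure occurs, and my spacing may need adjusting. An active deletion will not tell me where the fungus really cleaves the protein.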